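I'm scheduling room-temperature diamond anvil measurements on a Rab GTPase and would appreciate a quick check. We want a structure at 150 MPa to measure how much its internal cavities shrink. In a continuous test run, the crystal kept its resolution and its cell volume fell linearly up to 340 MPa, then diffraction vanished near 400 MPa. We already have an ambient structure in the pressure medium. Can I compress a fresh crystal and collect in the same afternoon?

Sharp spots and a linear fall in volume arise when molecules compress together without changing conformational state. Trouble comes when a crystal must cross a transition, where mixed conformers may destroy order, and that is when an overnight hold at lower pressure is worth trying. Your 150 MPa target lies well inside the smooth range, so go ahead that afternoon. Compress steadily, let the pressure and cell dimensions stabilize, and collect. Then calculate cavity volumes for the new and ambient structures with identical settings.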